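A glance at stained Toxoplasma cysts could persuade you that a membrane protein leaves the edge as the cysts mature. In fact, detergent kept in the staining buffers extracts it more readily from older cysts. Samples given only a short exposure to detergent still have it at the edge.

Users who make rice leaves transparent for microscopy face a related problem. After brief fixation and clearing, some fluorescent proteins stay bright while others fade, possibly because the fixative penetrates poorly. Comparison with a live piece reveals the missing cells. In both cases, preparation removes signal selectively, and the gap passes for biology.

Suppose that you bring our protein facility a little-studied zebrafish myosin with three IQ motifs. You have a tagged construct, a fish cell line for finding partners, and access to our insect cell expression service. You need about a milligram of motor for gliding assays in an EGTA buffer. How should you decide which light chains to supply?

Any search that isolates the motor first also tests which partners can endure isolation. Bead washes would act as the detergent or clearing bath does, leaving persistent chains visible and dropping the rest. You could then order a motor with empty sites and underestimate its speed.

We can only suspect this for your protein, but myosin-19 gives good reason to check. Its washed EGTA pulldown reveals a tight regulatory chain and misses calmodulin, probably through dissociation, although calmodulin appears to fill most sites of the functional motor in EGTA. Stronger fixation is no answer when the protein has to move, so we recommend replacing what may be lost.

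Request pulldowns in both 1 mM EGTA and 1 mM calcium, each with a control lacking the IQ motifs. Keep candidates from either, and include calmodulin regardless in coexpression and purification. Titrate the chains into your EGTA assay individually and in combination, using 0–10 µM calmodulin. Do this before adding the enriched chain in bulk, since an excess can slow the motor.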